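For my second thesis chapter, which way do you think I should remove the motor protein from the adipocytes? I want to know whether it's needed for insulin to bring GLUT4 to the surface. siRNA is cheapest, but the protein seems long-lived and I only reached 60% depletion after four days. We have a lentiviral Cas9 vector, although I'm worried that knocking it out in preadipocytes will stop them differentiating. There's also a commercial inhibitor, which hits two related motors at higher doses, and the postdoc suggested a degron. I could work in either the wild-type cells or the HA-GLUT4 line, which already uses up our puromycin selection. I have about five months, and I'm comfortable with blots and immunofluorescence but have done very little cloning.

I'd use siRNA for longer in differentiated wild-type adipocytes, with the inhibitor as independent support. That needs no cloning or selection and bypasses differentiation. Tagged GLUT4 can respond normally to insulin yet miss knockdown effects, so a negative in your HA line would be hard to interpret, though it may be fine for the inhibitor.

Transfect around day four to six of differentiation with 50 nM siRNA, repeat after three days, and blot at days six and eight after the first dose. Use two independent oligos and aim for over 80% depletion. Check mRNA at 48 hours too: if it hasn't fallen well, delivery is the problem and electroporation should help.

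Meanwhile, titrate the inhibitor with a 30-minute pretreatment, staying below doses that hit the related motors. Starve for two hours and give 0, 1 or 100 nM insulin for 20 minutes. Stain live cells, cold and without glucose, with an extracellular GLUT4 antibody (LM048 for mouse), then fix. Failing that, use plasma membrane fractionation with glucose uptake. Check total GLUT4 and phospho-Akt to separate trafficking from expression or signalling defects.

The alternatives have narrower uses:

- Cas9 is the fallback if depletion stalls after a month, because a negative result at 60% means little. Use two guides in pooled cells and check differentiation directly. Wild-type cells also leave puromycin free.
- A degron is best for acute, specific removal, but making and validating the knock-in could consume your five months.

Order the antibody and guides now so the fallback is ready. Agreement between two oligos and the inhibitor would make a solid chapter.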